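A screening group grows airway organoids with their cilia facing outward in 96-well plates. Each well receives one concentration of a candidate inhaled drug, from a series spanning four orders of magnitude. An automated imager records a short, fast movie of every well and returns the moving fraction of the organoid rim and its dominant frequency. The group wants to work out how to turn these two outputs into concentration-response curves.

Write a pixel's brightness fluctuation as I(t) = C(t) + M(t) + N(t), where C comes from attached cilia, M from other motion and N from noise.

The moving fraction counts pixels where I fluctuates strongly enough. Frequency is the spectral peak of those same pixels. As tissue dies, C vanishes, but M may persist, perhaps from shed cells. Both outputs can therefore remain substantial, and filtering one by the other cannot establish survival.

It follows that the deciding evidence must come from outside I. After filming, run resazurin on the same wells and calculate V = 100 × (sample − blank)/(vehicle − blank), using donor-matched and run-matched controls. Where V is low and lactate dehydrogenase release or histology agrees, report cytotoxicity and omit the well from both curves.

In survivors, a small moving fraction indicates impairment and stays. Frequency additionally requires visible beating above noise.

The argument supplies no cutoff, and none is validated. Start at V = 50%, verify against pilot organoid sections, lock it, and compare fits using 30%, 70% and all wells.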